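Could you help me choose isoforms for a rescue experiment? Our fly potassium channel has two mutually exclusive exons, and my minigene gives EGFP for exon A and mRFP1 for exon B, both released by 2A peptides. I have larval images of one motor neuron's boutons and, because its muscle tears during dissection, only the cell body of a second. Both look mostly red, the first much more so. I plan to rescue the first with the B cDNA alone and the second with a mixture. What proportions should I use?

Hold off on choosing, because your two neurons may splice identically. Even with soluble fluorophores, terminals can favor the dominant exon more strongly than somata, which would produce your pattern. That evidence comes from one gene, and there is no general conversion factor.

First, image the first neuron's soma, so that you compare soma with soma at fixed settings. Avoid mRFP1 aggregates and light from neighboring cells. If the gap disappears, these images give you no reason to design different rescues.

Next, build the reporter with its colors exchanged, since looking red depends partly on detection efficiency. Take R1 as red/green from your current line and R2 as green/red from the new one. Within a compartment, the molar B:A reporter ratio is sqrt(R1 × R2).

In the accessible neuron, also compare B/A between boutons and soma in each line. An exon-linked shift keeps its direction, while a color artifact reverses.

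Finally, set the cDNA proportions from endogenous RNA in each cell type. Accumulated fluorophores can misstate native isoform shares even after calibration.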